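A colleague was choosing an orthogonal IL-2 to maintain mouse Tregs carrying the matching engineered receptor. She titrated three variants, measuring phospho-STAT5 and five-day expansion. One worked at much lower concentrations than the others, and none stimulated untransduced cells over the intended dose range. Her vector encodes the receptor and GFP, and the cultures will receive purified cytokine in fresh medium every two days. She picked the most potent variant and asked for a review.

Her choice is sound. Soluble potency can mislead when a cytokine is constitutively fused to its own receptor, where a weak variant may sustain signaling better than a strong one. That design calls for screening attenuated ligands together with linkers. Here the cells express the receptor alone and the cytokine is added to the medium, so her titrations tested it just as it will be used. She has also checked expansion and selectivity. She should proceed with the most potent variant, at a dose that gives full expansion within the selective range.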